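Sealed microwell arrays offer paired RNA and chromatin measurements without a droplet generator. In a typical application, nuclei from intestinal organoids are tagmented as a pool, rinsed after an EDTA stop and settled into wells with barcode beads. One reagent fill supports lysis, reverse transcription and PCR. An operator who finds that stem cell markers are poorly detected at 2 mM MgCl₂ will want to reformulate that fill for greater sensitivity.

A sealed well, like a droplet, retains whatever the nucleus brings, probably including Tn5 and unused adapters. Simply increasing magnesium therefore gains transcripts while shifting ATAC reads away from peaks. Formulate the fill to give 4 mM MgCl₂ together with 1 µM nonamplifiable duplex DNA, which diverts the transposase, and 0.5 µM 3′-blocked adapter complement, which curbs stray priming. These amounts come from droplets and need confirming in wells. Against unsupplemented arrays sequenced equally deeply, look for an in-peak fraction near that at 2 mM and RNA recovery matching that at 4 mM.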